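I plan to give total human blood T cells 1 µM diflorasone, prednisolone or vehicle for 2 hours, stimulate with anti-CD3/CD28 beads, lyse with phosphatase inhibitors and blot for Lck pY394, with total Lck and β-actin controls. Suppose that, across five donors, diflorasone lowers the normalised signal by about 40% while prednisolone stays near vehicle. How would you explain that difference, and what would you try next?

Y394 sits in Lck's activation loop, and its phosphorylation reflects a balance between autophosphorylation and phosphatases such as CD45. Normalised to total Lck, a 40% drop means that less of the kinase is in its active form.

The lysate averages CD4, CD8, naïve and memory cells, so could that create the difference? Each donor's mixture is the same in all three arms, and two hours is too short to change it appreciably. Averaging could dilute a prednisolone effect in a small subset, but diflorasone would still be doing much more overall, so the comparison stands.

My first thought is potency, since diflorasone is a fluorinated, more potent steroid. Still, 1 µM prednisolone should already occupy most of the glucocorticoid receptor. That leaves me wondering whether diflorasone drives a stronger or faster receptor response, or has an additional action outside the receptor. Two hours allows both rapid signalling effects and early transcription.

I'd next titrate both drugs from about 1 nM to 10 µM, with dexamethasone alongside, and test whether excess mifepristone reverses the drop. If prednisolone catches up at higher doses and mifepristone blocks both, potency is the explanation. If only diflorasone works and mifepristone does nothing, I'd pursue a receptor-independent action. Then I'd compare 10-minute and 2-hour pretreatments, since an effect within minutes argues against transcription, and blot for ZAP-70 pY319 to see whether the reduction carries downstream.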